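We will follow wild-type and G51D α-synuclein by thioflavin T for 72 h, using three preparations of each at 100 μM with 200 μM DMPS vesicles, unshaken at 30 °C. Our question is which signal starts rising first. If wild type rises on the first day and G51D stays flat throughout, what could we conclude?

Your cutoff suits the faster protein, and such cutoffs can make a slow process seem absent. Microneedle patches of poorly soluble drug, removed on a rat schedule, deliver almost nothing to minipigs, although longer wear delivers more. G51D may well be hiding something too: it can remain flat for about 200 h and later exceed the wild-type signal 50-fold.

However, that misleads only when the claim concerns what a variant can eventually do. Yours concerns order of onset. Whether G51D rises in the second week or never, wild type came first.

Run the 72 h as planned. With that result, state that the wild-type signal rises earlier, give its onset time, and report no G51D rise within 72 h.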